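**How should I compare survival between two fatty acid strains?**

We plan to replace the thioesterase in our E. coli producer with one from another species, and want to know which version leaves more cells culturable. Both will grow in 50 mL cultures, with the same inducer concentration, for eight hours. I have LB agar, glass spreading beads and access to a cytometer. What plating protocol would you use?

**Best answer**

You'll be comparing two populations that may not get going equally fast. Whenever such a test closes at a time that suits the prompt group, the other group's late start gets scored as poor ability.

Worm researchers face this in odour assays. Touch-insensitive mutants clump after washing while normal worms set off, which probably understates the mutants' attraction. Because the odour gradient ages, the fix there is to let all the worms disperse before adding it.

Your stragglers are cells that sit on the agar before dividing, probably because the product has injured them. Next morning they look just like dead ones, and you could abandon the gentler enzyme. Replicate plates would all agree, since they share the bias. Luckily, agar kept moist will wait for them.

With fatty acid producers, colonies can keep arriving for about five days. Changing the thioesterase can change that delay, and the slower strain sometimes has many times more survivors, so count each until its total stops rising.

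Spread several dilutions of independent cultures on nonselective LB. Give them one night at 37°C, dot the colonies, then bag the plates at room temperature alongside uninoculated blanks. Dot newcomers daily, budgeting at least five days, and finish once neither strain has gained any for two days running. Use plates ending with 30–300 colonies, and report final CFU per cytometer-counted cell separately from the days needed to get there.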